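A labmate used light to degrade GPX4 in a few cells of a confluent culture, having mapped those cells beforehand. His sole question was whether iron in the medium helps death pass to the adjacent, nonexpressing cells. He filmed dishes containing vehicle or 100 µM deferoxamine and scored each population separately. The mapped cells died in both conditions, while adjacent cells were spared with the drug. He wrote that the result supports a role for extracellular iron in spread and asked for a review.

His reagent suits his question. Trouble arises when deferoxamine is used to decide whether the acutely triggered cells themselves require iron. It penetrates poorly and may fail to save them even after hours, so that claim would need a permeable chelator, for example 100 µM 2,2′-bipyridyl.

He is asking only about iron outside cells, which deferoxamine readily reaches. The continued death of the mapped cells is useful here, because it shows that the neighbors survived beside a source of spread. Bipyridyl could remove that source and make their survival uninformative.

He should finish as planned, graphing percent neighbor death against time and comparing areas under the vehicle and deferoxamine curves across independent experiments. The mapped cells belong in their own panel, and cell density should be similar between conditions.

His cautious wording can stand, since the iron's location is deduced from the drug's permeability. Not every laboratory sees this separation, so he should verify in each repeat that the drug leaves the initial deaths essentially unchanged.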